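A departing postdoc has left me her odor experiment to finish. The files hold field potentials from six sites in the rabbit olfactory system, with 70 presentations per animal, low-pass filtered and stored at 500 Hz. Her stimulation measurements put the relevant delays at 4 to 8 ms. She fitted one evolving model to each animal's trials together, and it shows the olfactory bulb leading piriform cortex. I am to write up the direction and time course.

Her script uses a General Linear Kalman Filter with four lags and both adaptation constants at 0.03. Is there any reason to redo it? Fitting trials together can misidentify the driver when kilohertz sampling demands a long stack of lags and the filter adapts fast enough to follow noise. These files are at 500 Hz, however. Samples fall 2 ms apart, so four lags reach the longest delay and even the shortest spans two samples. Her choice suits the data, and its quick tracking helps with the time course.

I will therefore keep the analysis and read it as showing directed influence from bulb to cortex. For the figure, I will average squared partial directed coherence over her frequency band and plot each site's summed outflow against time.

As with any network estimate, I will bootstrap the bulb's peak lead over the next strongest site across rabbits and look for a 95% interval above zero. After checking the latency and trying adjacent orders and constants, I can write the results section.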